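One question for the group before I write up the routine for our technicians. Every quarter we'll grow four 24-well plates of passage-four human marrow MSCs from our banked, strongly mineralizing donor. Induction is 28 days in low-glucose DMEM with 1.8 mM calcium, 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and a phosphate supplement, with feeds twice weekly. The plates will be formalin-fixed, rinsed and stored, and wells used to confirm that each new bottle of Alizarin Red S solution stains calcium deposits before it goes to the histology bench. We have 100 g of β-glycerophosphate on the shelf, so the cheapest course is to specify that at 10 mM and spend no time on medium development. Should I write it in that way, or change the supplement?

The usual objection to 10 mM β-glycerophosphate is that alkaline phosphatase can release enough phosphate to precipitate calcium salts whether or not the cells have made a proper bone matrix. That would matter if we were claiming osteogenic differentiation. Here we only ask whether a bottle of dye stains calcium deposits, and precipitated calcium phosphate binds Alizarin Red S perfectly well. Lowering the concentration or switching to inorganic phosphate would buy us development work without improving that test.

Could we get too little mineral, and blame a good bottle for a blank well? We have a banked donor known to mineralize strongly, a fixed early passage, adequate calcium and 28 days in a conventional induction medium. Nothing there suggests a marginal yield. Heavily mineralized layers can lift, but we would see that before staining, and 96 wells a quarter should leave us spares. Supply is comfortable too. Assuming 0.5 mL per well and eight feeds, we use about 0.4 L a quarter, or roughly 1.2 g of the typical hydrated sodium salt.

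We should also ask whether our wells are a fair stand-in for what the histology bench stains. They haven't been embedded or sectioned, and they may hold much more mineral than a faintly calcified specimen. They therefore won't validate tissue processing or establish a detection limit, but we aren't asking them to, and another phosphate source wouldn't change that. The binding of dye to calcium is the same in both settings.

Finally, the wells will have been fixed and stored for varying times. Acidic conditions can dissolve mineral, but routine neutral buffered formalin followed by rinsing gives us little reason to expect that, and calcium phosphate keeps well over a quarter. Nor does storage argue for one supplement over another.

So we should write it in as you propose, with 10 mM β-glycerophosphate from the shelf and no medium development. I am very confident that it suits this purpose.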